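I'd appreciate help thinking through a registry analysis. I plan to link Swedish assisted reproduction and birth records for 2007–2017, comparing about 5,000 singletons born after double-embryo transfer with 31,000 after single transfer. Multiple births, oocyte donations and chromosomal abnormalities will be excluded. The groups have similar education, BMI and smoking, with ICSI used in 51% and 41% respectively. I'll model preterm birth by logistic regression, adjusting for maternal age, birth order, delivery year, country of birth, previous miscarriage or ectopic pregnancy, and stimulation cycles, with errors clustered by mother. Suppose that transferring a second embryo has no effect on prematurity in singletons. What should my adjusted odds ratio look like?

Your adjusted odds ratio should be close to 1.0. Assuming roughly 7% of births are preterm, the 95% confidence interval would run from about 0.89 to 1.13 around an estimate of exactly one.

Omitting education, BMI, smoking and fertilization method could bias the estimate only to the extent that they both predict prematurity and differ between groups. The first three are balanced. ICSI differs by ten percentage points, but even if it changed the odds of preterm birth by 20%, that would shift your ratio by only about 2%, well within sampling error. Your model already handles the main reasons for receiving two embryos, including age, treatment history and calendar year.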